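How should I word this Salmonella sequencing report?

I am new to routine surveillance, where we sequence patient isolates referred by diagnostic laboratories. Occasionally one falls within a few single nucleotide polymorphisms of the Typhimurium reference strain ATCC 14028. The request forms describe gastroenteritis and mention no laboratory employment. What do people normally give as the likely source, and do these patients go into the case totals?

Count them provisionally, unless you have independent evidence of contamination. Write that the lineage is found in laboratory stocks as well as real infections, and that the source has not been resolved.

People often reason that a control strain in someone without a laboratory job must be a contaminant. However, this lineage also circulates in food, animals and water, frequently with no core-genome differences from stocks. Bench error, laboratory-acquired infection and community infection can all look the same.

To separate them, first find out whether and when each handling laboratory used the strain. Its absence argues against contamination, while simultaneous manual handling makes that more believable. Seek an independent culture of fresh stool, since resequencing cannot exclude an earlier mishap.

Check cleaned assemblies for engineered markers, which indicate laboratory origin, and newly acquired natural plasmids or prophages, which favour time outside. Most have neither. Verify where related isolates came from, and ask patients about food, animals, laboratory work or classes, household contacts and biological waste transport.

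Do not declare an outbreak from the match alone. For other control strains the evidence is limited, so look first for recoveries by laboratories that do not use them.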